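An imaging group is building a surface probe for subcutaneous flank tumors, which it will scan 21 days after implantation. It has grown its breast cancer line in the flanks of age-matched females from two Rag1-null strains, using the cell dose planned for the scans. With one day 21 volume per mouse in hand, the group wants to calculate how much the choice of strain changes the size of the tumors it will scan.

Growth is multiplicative, so write

log volume = baseline + strain + site + strain-by-site interaction + noise.

Subtracting strain means at one site leaves the strain difference plus that site's interaction difference. Separating these requires both sites, and matters when conclusions must extend elsewhere, such as the fat pad. Here every scan uses the flank, so their sum is exactly the quantity wanted.

The ordinary comparison therefore suffices. Calculate d, the difference in mean natural log volume, and SE = √(s₁²/n₁ + s₂²/n₂) from each group's log-scale variance and size. Report the flank ratio exp(d), with interval exp(d ± t × SE), using Welch's critical t.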